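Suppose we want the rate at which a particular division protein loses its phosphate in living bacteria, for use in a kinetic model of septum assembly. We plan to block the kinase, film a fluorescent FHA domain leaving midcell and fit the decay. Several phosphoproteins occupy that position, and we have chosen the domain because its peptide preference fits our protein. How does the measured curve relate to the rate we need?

Begin with what produces the fluorescence. For fast binding far from saturation, the background-corrected signal is approximately

S(t) ∝ F(t) × Σ aᵢPᵢ(t)/Kᵢ,

where F is free sensor, Pᵢ is the local concentration of phosphorylated substrate i, aᵢ is its accessible fraction and Kᵢ is its dissociation constant. With F roughly constant, the decay follows whichever term dominates.

A motif says nothing about P or a, and describes only part of K. In pneumococcus, one substrate dominates FHA recruitment, residues outside its motif contribute, and exchanging motifs reduces the signal without transferring it. Choosing a term by sequence therefore risks fitting another protein's rate.

The equation supplies the remedy, which is to set each P to zero in turn. Replace each candidate's phosphoacceptor threonines with alanine, verify by anti-phosphothreonine blot that the others stay phosphorylated, and image against wild type. Removing a dominant term erases most or all of S, whatever made it large, while removing minor terms changes little.

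Make these mutants before fitting, and enter the apparent decay rate in the model under the phosphosite whose removal erases the signal.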